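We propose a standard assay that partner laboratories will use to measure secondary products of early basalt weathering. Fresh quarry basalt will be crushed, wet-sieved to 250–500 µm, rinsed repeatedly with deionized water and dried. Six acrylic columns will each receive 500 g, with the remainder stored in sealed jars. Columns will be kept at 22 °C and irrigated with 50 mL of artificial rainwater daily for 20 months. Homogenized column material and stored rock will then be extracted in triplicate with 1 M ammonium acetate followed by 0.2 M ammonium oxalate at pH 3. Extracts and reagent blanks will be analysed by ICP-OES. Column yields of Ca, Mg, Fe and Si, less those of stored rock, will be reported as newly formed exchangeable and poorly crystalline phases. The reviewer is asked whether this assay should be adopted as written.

Your subtraction works only if the extractants take the same amount from primary minerals in weathered and stored rock, so that is what I would test. Acrylic should contribute little of these elements, and reagent blanks cover contamination in the extractants. Dry rock in sealed jars should change little. Rainwater could add some Ca and Mg, depending on its recipe, but that can be accounted for.

The crushing is harder to dismiss. Besides setting the grain size, it creates damaged, highly reactive surfaces and adhering fines, which water rinsing does not fully remove. Your stored rock keeps that material, whereas the columns lose it to roughly 30 L of irrigation each. Meanwhile, the extractants are not specific to weathering products. Acid oxalate attacks magnetite and can dissolve olivine and basaltic glass, while ammonium acetate releases cations from fresh surfaces and dissolves carbonate. The stored rock could therefore give a large yield that no longer represents the primary contribution in the columns. Your difference would then be new products minus lost reactive material, and early in weathering the second term could rival the first. You could get zero or negative values despite real secondary formation, and triplicates would simply reproduce that bias.

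Oxalate also precipitates calcium. Any Ca released in that step can be lost as calcium oxalate before it reaches the ICP-OES, so dissolved Ca there cannot be read as a measure of poorly crystalline phases.

I would recommend against adoption as written. I am confident that the subtraction does not uniquely measure new phases, although the size of the bias in your basalt is unknown. Drop oxalate Ca from the reported results, and before distributing the method, validate it on fresh and briefly acid-leached rock, each with and without known additions of secondary phases, to see whether the baseline shifts by an amount comparable to the signal you want to measure.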